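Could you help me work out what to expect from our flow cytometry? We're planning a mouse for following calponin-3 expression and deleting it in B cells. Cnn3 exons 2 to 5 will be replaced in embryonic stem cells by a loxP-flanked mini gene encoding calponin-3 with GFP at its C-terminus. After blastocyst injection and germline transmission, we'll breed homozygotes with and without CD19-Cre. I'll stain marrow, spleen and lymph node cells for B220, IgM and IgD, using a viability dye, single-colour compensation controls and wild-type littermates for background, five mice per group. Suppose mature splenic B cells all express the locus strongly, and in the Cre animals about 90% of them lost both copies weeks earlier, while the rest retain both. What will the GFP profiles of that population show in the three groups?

Wild-type mature splenic B cells should give a single peak at autofluorescence level. Homozygotes without Cre should give a single, clearly shifted GFP-positive peak. Homozygotes with CD19-Cre should give two peaks, with about 90% of cells overlapping the wild-type background and about 10% as bright as the cells from mice without Cre.

GFP is fused to calponin-3 and lies inside the loxP sites, so excision removes the reporter along with the calponin-3 coding sequence. The locus may still be transcribed afterwards, but it can no longer encode GFP. Cells that escaped deletion keep both copies and therefore their full fluorescence. You should not see a distinct intermediate peak, because under your assumptions no cells have just one copy.

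The one thing that could blur this is fusion protein left over from before deletion, particularly since resting B cells rarely divide and so do little to dilute it. However, it would have to survive for weeks. Even free GFP, which is quite stable, has a half-life of roughly a day in mammalian cells, and a fusion lasting several times longer would still be largely gone by then.

Gate on live B220-positive, IgD-high, IgM-low to intermediate cells and set the GFP threshold using the wild-type littermates. The GFP-negative fraction in each Cre mouse will then be a direct estimate of deletion efficiency in that population.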